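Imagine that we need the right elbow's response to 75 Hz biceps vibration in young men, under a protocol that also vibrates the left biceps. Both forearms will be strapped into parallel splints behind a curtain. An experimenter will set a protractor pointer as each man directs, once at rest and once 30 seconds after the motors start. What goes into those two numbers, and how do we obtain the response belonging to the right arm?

Most people would first subtract the resting number from the vibrated one. To see what that yields, count extension as positive and write the resting judgement as

J₀ = A + B,

where A is the true angle and B is the person's usual pointing bias. Right biceps vibration adds an illusion, I. Simultaneous left vibration takes away an amount C, giving

J₁ = A + B + I − C.

Hence J₁ − J₀ = I − C. The subtraction disposes of the bias but leaves C, and having an experimenter move the pointer leaves it too. For hidden, stationary, parallel forearms, C averages about 2–3°, so the result is near 0.8 × I.

One difference cannot determine two unknowns. With the left motor required to run, we need to make C small, and C depends on posture. The likely reason is that the brain partly compares stretch signals between aligned arms. Whatever the reason, C largely vanishes when the left forearm points outward.

Accordingly, set the left splint perpendicular to the right at the same elevation, keep it there for both judgements, and use J₁ − J₀ to estimate I.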